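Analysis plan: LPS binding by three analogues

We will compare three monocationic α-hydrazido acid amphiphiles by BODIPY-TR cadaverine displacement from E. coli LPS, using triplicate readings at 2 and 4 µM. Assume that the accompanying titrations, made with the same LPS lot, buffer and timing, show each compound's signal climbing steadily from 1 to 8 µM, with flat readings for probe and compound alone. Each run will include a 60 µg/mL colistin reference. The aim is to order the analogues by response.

Rankings of these amphiphiles become distorted when doses pass the fluorescence peak, which lies near the MIC. Here both comparison doses lie on every compound's measured rising curve under identical conditions, so the standard analysis applies without additional controls.

We will calculate 100 × (F − F0)/(Fref − F0), with F the sample, F0 the LPS and probe baseline, and Fref the colistin reference. We will retain all readings, report means and standard deviations, and rank the analogues by mean response at 2 µM and at 4 µM.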